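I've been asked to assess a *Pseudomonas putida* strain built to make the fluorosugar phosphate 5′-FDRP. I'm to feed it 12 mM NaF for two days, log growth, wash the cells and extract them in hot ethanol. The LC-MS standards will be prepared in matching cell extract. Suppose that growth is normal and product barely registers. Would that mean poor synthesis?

Most people would worry about ion suppression, but standards in matching extract account for that.

What bothers me is how much gets thrown away before I measure. A preparation shows only what survives it, so abundant material can look rare. Zinc-induced bundles of the protein vimentin are scarce on electron microscope grids yet obvious on unwashed slides, probably because they attach poorly or rinse away.

My pellet is like that grid. Anything decanted would be scored as never made, and I'd condemn a working strain.

With fluoride-fed *P. putida*, the medium actually holds most of the 5′-FDRP, phosphate group notwithstanding. Normal growth can hide damaged membranes, though leakage hasn't been distinguished from export. I'll quantify supernatant, wash and pellet, and add them up. At 24 hours I'll also test membranes with propidium iodide, comparing NaF, equimolar NaCl and no added salt.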